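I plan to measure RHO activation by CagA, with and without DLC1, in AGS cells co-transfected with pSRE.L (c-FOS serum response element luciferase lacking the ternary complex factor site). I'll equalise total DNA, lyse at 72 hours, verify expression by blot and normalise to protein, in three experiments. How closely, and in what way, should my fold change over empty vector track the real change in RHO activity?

Your reporter reads RHO through actin polymerisation and MRTF–SRF, so consider what else differs from empty vector. CagA activates ERK, but removing the ternary complex factor site largely closes that route. RAC and CDC42 can still contribute, although they would have to supply much of the induction to change your interpretation. RHO is the likelier driver, and suppression by DLC1, a RHO GAP, would support that.

Protein normalisation corrects for total cell material, including untransfected cells, so selective loss of CagA- or DLC1-expressing cells would not cancel. Modest losses would shift the ratio without erasing a severalfold response, though they could exaggerate a small DLC1 effect. Your blots and a look for detachment should reveal gross differences.

Expect the fold change to track the direction and broad ranking of RHO activity, rising with CagA and falling back with DLC1. It won't be proportional, because the pathway amplifies and can saturate, the baseline includes serum-driven activity, and luciferase reflects the hours before lysis. Threefold more light therefore needn't mean threefold more RHO-GTP. Go ahead, and report it as relative RHO–SRF reporter activity. C3 transferase would confirm RHO dependence, and a rhotekin pull-down would measure RHO-GTP directly.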